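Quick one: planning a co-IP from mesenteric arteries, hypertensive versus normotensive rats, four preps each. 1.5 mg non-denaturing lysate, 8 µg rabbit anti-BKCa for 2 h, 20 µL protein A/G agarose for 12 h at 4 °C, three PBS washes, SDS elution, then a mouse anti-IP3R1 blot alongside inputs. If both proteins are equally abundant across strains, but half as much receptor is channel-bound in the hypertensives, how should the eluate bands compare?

Once the artery is lysed, a channel-bound receptor spends about 14 hours cold and diluted in detergent. Some complexes will come apart, and dilution makes finding a new partner difficult. If both strains' complexes decay at similar rates, both bands fade and the twofold ratio survives. Erasing it would take extensive reassociation or greater stability in the hypertensives, and nothing here points to either. Keep protease and phosphatase inhibitors present.

A free receptor meanwhile meets the agarose repeatedly, and as a large membrane protein it may stick, especially when PBS removes the detergent. With equal inputs, that would add similar background to both lanes and compress the difference. Background at a fifth of the specific normotensive signal would move the ratio from 0.50 to about 0.58, and even background equal to that signal would give 0.75. With only 20 µL of beads and three washes, modest compression is more likely than losing the difference. A rabbit IgG pull-down would measure it and confirm that the association is specific.

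Expect the hypertensive IP3R1 eluate band to be about half as intense as the normotensive one, perhaps slightly more, with equal input bands. The receptor runs at around 300 kDa, well clear of the antibody chains. Image within the linear range, subtract the IgG signal and normalise to recovered BKCa, which should be similar in both strains.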